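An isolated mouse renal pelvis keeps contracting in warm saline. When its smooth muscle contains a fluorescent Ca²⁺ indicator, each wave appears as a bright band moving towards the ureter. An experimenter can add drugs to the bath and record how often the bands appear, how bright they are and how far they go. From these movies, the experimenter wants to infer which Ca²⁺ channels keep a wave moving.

A wave advances while each region supplies enough inward current to excite the next. As a simplification, the voltage-gated Ca²⁺ current remaining under a drug is

I = A(1 − a) + B(1 − b) + T(1 − t),

where A, B and T are the Cav1.2, Cav1.3 and T-type currents, and a, b and t are the fractions blocked.

Dihydropyridines generally block Cav1.3 less readily than Cav1.2, so surviving waves could mean that b is small even though B matters. Isradipine also raises t, so lost waves need not reflect A or B alone. Either effect might explain why 1 µM nicardipine can spare waves that 1 µM isradipine abolishes. One observation cannot separate these terms, so we must vary the blocked fractions in different ways.

1. Vary the drug. Assign separate preparations to nicardipine, isradipine, T-type-selective TTA-A2 and time-matched vehicle. Begin with three per group and size later work from the variance.
2. Vary the concentration tenfold from 1 nM to 10 µM. Wait ten minutes and record for five at each level.
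3. Measure frequency and amplitude at both ends, because roughly half of waves normally fail to arrive distally.
4. Build a space-time map along the pelvis. Calculate propagation as 100 × wave distance / longest distance in that recording, retain waves that stop early, and compare animal means.
5. Track the wall, since activity can continue below the fluorescence detection limit.

Submicromolar suppression by both dihydropyridines implicates their shared L-type targets. Suppression by isradipine alone leaves B, T or both as candidates, so report isradipine sensitivity. A TTA-A2 effect suggests that T matters without showing how isradipine acts. Losing the response to 60 mM KCl cannot prove block during spontaneous waves, because depolarisation itself increases a and b.

The evidence for these explanations is indirect. Testing them requires cell-specific deletions or dihydropyridine-insensitive mutants.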